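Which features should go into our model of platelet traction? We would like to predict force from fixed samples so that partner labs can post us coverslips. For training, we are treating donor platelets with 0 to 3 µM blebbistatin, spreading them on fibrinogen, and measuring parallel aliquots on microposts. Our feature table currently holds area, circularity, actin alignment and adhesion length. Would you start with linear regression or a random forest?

Best answer: Add super-resolution packing features before fitting either model. Across your doses, force can halve while your current features barely move, leaving little to learn from. From STED, take median myosin IIA cluster intensity and each actin bundle's background-subtracted integrated intensity over its width. From vinculin STORM, take DBSCAN cluster area and localisations per cluster area. As myosin weakens, vinculin clusters should enlarge while the other three values decline. Stain and image every sample alongside its own vehicle control. Packing is not an established force calibration, so test predictions against microposts in held-out donors.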